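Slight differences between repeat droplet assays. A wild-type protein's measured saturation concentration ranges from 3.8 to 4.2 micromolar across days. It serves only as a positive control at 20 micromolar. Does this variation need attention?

No. A range of 3.8 to 4.2 micromolar is about 5% either side of 4, which is good reproducibility for a droplet assay. Small differences in pipetting, protein quantification and room temperature easily account for it.

At 20 micromolar, your control is roughly five times above saturation on any of those days, so it should reliably form droplets. Keep using the same buffer, temperature and time between mixing and imaging, and note the protein batch.

I'd only investigate if the saturation concentration began drifting steadily beyond that range, or if the control gave noticeably fewer droplets or irregular aggregates. In that case, start with a fresh aliquot and fresh buffer. For now, you can run the assay as it is.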